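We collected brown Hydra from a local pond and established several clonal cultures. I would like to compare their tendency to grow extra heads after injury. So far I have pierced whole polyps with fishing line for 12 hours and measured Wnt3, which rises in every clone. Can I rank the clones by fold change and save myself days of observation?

You will need to score the structures themselves. Among laboratory strains, AEP induces Wnt genes but makes no ectopic heads, whereas Basel and 105 do both. Even Basel induces these genes without forming heads when its organizers remain, as yours did.

Run Basel alongside every clone. Remove head and foot, immediately insert the line across the mid-column, and withdraw it after 12 hours. Include intact impaled polyps as negatives and an immediate-withdrawal group to assess wound duration. Four days after injury, count ectopic tentacles per animal. Use a small first round to choose sample sizes, then rank clones by their counts.

If a clone stays negative while Basel responds, suspect its background before your handling. That result does not imply poor normal regeneration.

Should you also want aboral heads, thread lengthwise for 12 hours and then remove the oral half, whose regenerating end otherwise suppresses them.

Knowledge of strain differences is sparse and confined to transverse wounds, so only direct testing will show how your pond clones behave.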